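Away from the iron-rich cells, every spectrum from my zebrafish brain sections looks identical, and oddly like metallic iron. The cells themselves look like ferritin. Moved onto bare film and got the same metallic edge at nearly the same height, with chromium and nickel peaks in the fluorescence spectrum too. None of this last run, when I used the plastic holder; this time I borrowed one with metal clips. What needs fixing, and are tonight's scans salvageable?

The clips are almost certainly the source. Iron, chromium and nickel on bare film point to stainless steel excited by scatter or the beam halo. The iron-rich cell scans are probably salvageable, but the others probably aren't.

1. Before moving anything, collect several bare-film spectra near the sections with identical settings, since you need this geometry for subtraction.

2. Switch to the plastic holder, or replace the clips with Kapton tape. Covering them with tape won't block iron fluorescence.

3. Remeasure bare film. The iron edge, chromium and nickel should collapse together. If they persist, check the holder body, screws and apertures, and collimate the detector.

4. For existing scans, divide by incident flux and subtract the blank before edge-step normalization. Scale it using the chromium peak if you saved full fluorescence spectra, because tissue scatters differently from film. Nickel is a poor guide, since at the iron edge it is excited only by harmonics. If you see it at those energies, check harmonic rejection too.

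5. Keep cell spectra whose fits remain stable when you vary the blank scaling by about 20%. Discard those barely above the blank, and don't interpret any metallic component as biological.

Spend the remaining time repeating the low-iron regions, plus one or two cells to validate the subtraction.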